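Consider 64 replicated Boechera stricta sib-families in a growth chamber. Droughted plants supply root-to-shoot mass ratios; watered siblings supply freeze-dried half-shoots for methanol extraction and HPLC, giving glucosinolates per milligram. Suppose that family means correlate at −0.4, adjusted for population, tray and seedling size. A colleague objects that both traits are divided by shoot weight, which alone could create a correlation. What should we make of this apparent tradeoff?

I'll start with what a shared denominator would actually do. If shoot weight varied independently of both numerators, heavy shoots would lower both ratios and light shoots would raise both, producing a positive correlation. The observed one is negative. The weights also come from different plants, so individual weighing errors aren't shared. And because a larger sample yields proportionally more glucosinolate, dividing by its mass simply recovers a concentration. Vigorous families could have both richer shoots and lower root ratios, but that would be a biological association, and adjusting for seedling size partly addresses it.

Could handling create the pattern? Freeze-drying preserves myrosinase, so tissue that thaws or becomes damp can lose glucosinolates, but dry storage and concentrated methanol suppress that activity. Halving a shoot can sample young and old leaves unevenly, while losses on tubes, filters or columns can lower recovery. I would expect these to add scatter or a common proportional loss. To generate −0.4, they would have to vary substantially among families and track the root allocation of separately grown siblings, and I see no reason for that here.

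Root washing likewise removes fine roots and can leave grit that gets weighed as tissue. Those errors could blur family rankings, but they never touch the watered shoots used for HPLC, so they are likelier to weaken the correlation than to create it.

I would therefore accept the negative association and reject the shared-denominator explanation. With 64 families, a rough 95% interval is −0.6 to −0.2, and the estimate corresponds to about 16% of the variance in family means. Families with higher glucosinolate concentrations when watered tend to allocate relatively less to roots under drought. That is consistent with a moderate genetic tradeoff across environments, although it doesn't establish that roots and defence compete directly for resources.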